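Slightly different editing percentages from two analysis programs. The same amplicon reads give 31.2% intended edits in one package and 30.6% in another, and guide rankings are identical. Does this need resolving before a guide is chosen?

No, go ahead and choose your guide. A gap of 0.6 percentage points is smaller than the usual variation between replicate transfections, and identical rankings mean that either program leads you to the same decision.

Small differences like this are expected because packages filter, trim and align reads differently. They also differ in whether a read carrying the intended edit plus another change counts as edited. Pick one, record its version and settings, and use it throughout the project.

If your top two guides are within replicate variation of each other, treat them as tied and take the one with fewer indels, fewer unwanted byproducts or a better off-target profile. Keep the runner-up as a backup. I'd only investigate the software if it began disagreeing by several points, changing the rankings or reporting appreciable editing in your untreated control.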